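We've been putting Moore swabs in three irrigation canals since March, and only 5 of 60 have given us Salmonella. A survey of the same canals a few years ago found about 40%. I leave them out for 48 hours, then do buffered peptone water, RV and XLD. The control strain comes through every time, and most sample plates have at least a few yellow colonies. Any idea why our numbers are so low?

My best bet is that background flora are crowding out Salmonella, which a pure control wouldn't reveal. The yellow colonies are probably coliforms. Add tetrathionate alongside RV, and streak both on XLT-4 and a chromogenic agar. Keep RV at 41.5°C, with only 0.1 mL inoculum per 10 mL.

Streak the incubated peptone water directly on XLT-4 too, though competitors may overgrow it. Both broths can miss waterborne Salmonella, possibly because stressed cells tolerate them poorly.

You could also be overlooking atypical strains, so identify pink colonies without black centers and a few yellow ones, since occasional Salmonella ferment lactose or sucrose.

Run the next 20 swabs by the old and new routes, and spike a few duplicates with about 50 CFU. Extra positives or failed spikes point to poor recovery. If the spikes grow and no route finds more, your rate may be real, though healthy spikes can't reveal losses of stressed cells. Check whether the earlier survey used PCR or covered different seasons.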